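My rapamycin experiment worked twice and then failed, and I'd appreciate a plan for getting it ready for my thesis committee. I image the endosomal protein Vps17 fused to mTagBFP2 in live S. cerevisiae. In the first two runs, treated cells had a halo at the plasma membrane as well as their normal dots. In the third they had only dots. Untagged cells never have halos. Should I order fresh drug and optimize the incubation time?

Test the tag before you adjust the treatment. A halo that appears in some runs and vanishes in others is just what mTagBFP2 can produce when fused to internal yeast proteins. Adjusting conditions until it returns could lead you to select the runs that contain an artifact. Untagged cells would never warn you, because they lack the fluorophore responsible.

First, put GFP in place of mTagBFP2 without altering the promoter, linker, tagged terminus or copy number. Next, book at least three imaging days, each covering both strains in rapamycin and in vehicle. Work out the percentage of cells with halos per sample per day, and keep every run, including those without halos.

Tell your committee that Vps17 relocates only if the GFP halo also tracks rapamycin across those days. If halos belong to the blue strain alone, call them a probable tag artifact. If the meeting comes first, present them as unconfirmed and explain why. The artifact's cause is unknown and it has not been examined under drug stress, so inconsistency alone does not prove your halos false.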